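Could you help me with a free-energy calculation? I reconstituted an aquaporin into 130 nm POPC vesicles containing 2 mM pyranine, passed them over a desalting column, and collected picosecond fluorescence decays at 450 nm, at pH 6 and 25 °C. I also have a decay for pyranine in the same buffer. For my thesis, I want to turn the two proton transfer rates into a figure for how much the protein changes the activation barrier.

You first need another reference: dye-loaded, protein-free vesicles. Encapsulation in POPC alone can lower pyranine's rate from about 9 to about 5 ns⁻¹, probably through membrane interaction. Using free dye as the reference could therefore credit your protein with roughly 1.5 kJ/mol that it did not cause.

1. Match the vesicles' size, loading, buffer and pH. Gel-filter both preparations just before measuring, because external dye pulls the rate toward the bulk value.
2. Excite near 400 nm and fit each initial decay, accounting for the instrument response. Start at 5 ns⁻¹, allow 2–12 ns⁻¹, and treat the recombination tail separately.
3. Check that free dye and unfiltered vesicles both look fast. If filtered vesicles do too, check for leakage or incomplete filtration.
4. Calculate ΔΔG‡ = RT ln(k_protein-free/k_protein), assuming equal prefactors. Call it an apparent change, since each rate may mix free and associated dye.

The evidence for 5 ns⁻¹ is thin, so use your measured baseline. An unchanged rate would not exclude an effect at the membrane surface, which requires a lipid-tethered probe.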